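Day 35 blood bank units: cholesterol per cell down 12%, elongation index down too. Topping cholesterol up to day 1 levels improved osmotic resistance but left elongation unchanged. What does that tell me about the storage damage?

It suggests that cholesterol loss is mainly a marker of membrane shedding, and that the amount lost doesn't by itself explain the poor deformability. Added cholesterol expands the membrane, letting even fresh cells swell further before lysing, so better osmotic resistance needn't mean you repaired the damage.

I'd consider four explanations for the low elongation, likeliest first:

- The cells are still too spherical. Vesicles also remove phospholipid and protein, and stored cells often swell, so cholesterol alone may not restore the surface-to-volume ratio.
- ATP depletion has altered cell shape and ion balance, which is partly reversible.
- Oxidation has damaged spectrin and band 3, which is largely irreversible.
- Storage has removed cholesterol-rich domains from the cell rim, and topping up may not rebuild them. Their role in deformability is unproven.

The quickest way to narrow this down is osmotic gradient ektacytometry on fresh, stored, reloaded and mock-treated cells. A persistently raised Omin indicates a remaining surface-to-volume deficit, while a shifted Ohyper indicates altered hydration. Low maximum elongation with both normal points towards the skeleton.

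Then rejuvenate an aliquot with pyruvate, inosine, phosphate and adenine for an hour at 37°C, wash, and confirm that ATP has risen. Any recovery in elongation estimates the metabolic share. If there is little, look for cross-linked spectrin on a nonreducing gel. If the deficit remains unexplained, count rim domains on live fresh, stored and reloaded cells with the cholesterol probe mCherry-D4 before ruling cholesterol out.

Check your existing curves at around 1 to 3 Pa too, since maximum elongation can hide a modest change in membrane stiffness.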